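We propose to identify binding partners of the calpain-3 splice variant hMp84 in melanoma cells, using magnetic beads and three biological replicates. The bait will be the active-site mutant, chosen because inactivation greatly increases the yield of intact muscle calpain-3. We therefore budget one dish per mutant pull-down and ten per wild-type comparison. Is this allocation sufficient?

The budget rests on a gain in stability measured in another setting. Inactivating a protease spares it only from its own attack, so the gain can be small wherever other enzymes do the cutting. Here that would leave the mutant samples with about a tenth of the intended bait, and partners lost through low input could be mistaken for activity-dependent ones.

In melanoma cells, mutant hMp84 gives roughly as much full-length protein as wild type, with similar fragments, probably owing to other proteases. This holds even though essentially only the wild type injures the cells. Please budget equal dish numbers provisionally. First blot vector, wild type and mutant at 24 hours, with attached and floating cells collected separately, and set the final scale from the measured 84 kDa bands. Treat both baits as mixtures of intact and cleaved protein.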